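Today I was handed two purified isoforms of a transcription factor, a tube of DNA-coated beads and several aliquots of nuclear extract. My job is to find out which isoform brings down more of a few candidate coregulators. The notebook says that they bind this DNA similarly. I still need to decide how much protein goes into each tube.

The natural first move is to load both generously and equally. But extra factor can reduce coactivator recovery, even below DNA capacity and after unbound protein is removed, and the isoforms could peak several-fold apart. Evidence for how widely this happens is thin, so I'll check mine. I'll take twofold dilutions of each through the complete pulldown, with everything else fixed, and blot a known coactivator of both. Each isoform gets the lowest input giving near-maximal recovery above a no-factor control, even if the two amounts differ.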